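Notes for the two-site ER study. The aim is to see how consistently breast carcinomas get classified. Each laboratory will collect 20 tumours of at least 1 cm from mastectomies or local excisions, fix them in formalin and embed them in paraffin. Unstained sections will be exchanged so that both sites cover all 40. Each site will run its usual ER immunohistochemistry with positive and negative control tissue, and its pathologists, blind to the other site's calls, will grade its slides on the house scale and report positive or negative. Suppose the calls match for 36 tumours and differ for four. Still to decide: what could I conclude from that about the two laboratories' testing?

I could conclude that the two laboratories, each working as it normally does, agree on ER status for 90% of these tumours and disagree for one in ten. With only 40 cases, the 95% confidence interval for agreement is roughly 76–97%, so the estimate is fairly coarse.

Could different pathologists and house scales account for the four disagreements? They could, especially for weakly stained tumours, but reading and scoring are part of each laboratory's test. A call that changes with the reader is exactly the sort of inconsistency I set out to count, so the 90% stands. Both sites also stain sections from the same blocks, so the comparison covers everything from staining to reporting, with fixation shared.

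I'll report the two-by-two table, each site's positive rate and kappa, and note whether the four discordant calls run in the same direction. The result describes overall reproducibility between these two sites, without assigning the differences to a particular step or saying which call was right.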